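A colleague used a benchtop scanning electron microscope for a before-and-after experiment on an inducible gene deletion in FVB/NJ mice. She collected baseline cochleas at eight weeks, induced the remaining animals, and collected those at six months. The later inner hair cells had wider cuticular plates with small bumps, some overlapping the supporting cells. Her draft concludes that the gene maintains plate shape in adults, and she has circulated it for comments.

The design cannot yet separate deletion from aging. Wild-type FVB/NJ plates can widen and develop knobs by around four months and overhang their neighbors by six, even in mice that hear well. Evidence for this is limited to one colony, so she should image her own six-month-old controls, treated identically but lacking the deletion, at matching cochlear positions. Surface images may still leave the groups indistinguishable. She should then examine radial sections by transmission electron microscopy: homogeneous, dense plates support normal aging, whereas plates that are broken up or pushed to the cell border support pathology.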